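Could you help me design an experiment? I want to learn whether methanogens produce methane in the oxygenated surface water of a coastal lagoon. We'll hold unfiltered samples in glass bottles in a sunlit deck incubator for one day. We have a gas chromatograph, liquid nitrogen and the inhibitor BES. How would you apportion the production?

If you reach for BES, your answer will hang on a single drug applied to a mixed system. Whatever else responds is booked to the named target. Drugs that block cellular uptake, for example, can also weaken the surface binding of DNA particles. Nobody knows why, but it exaggerates the apparent block of entry.

In your bottles, other plankton could respond alongside the methanogens. Should they release more methane, subtraction would shrink or erase the methanogens' share.

In oxygenated lake water, BES sometimes boosts production many-fold without detectable methanogen activity. For a lagoon this is only a suspicion, but an unchanged rate could mean that inhibition and stimulation cancelled.

Freeze filters from unamended bottles at the start and end, and assay genes and transcripts of the methanogen marker mcrA. Run triplicate time courses with and without BES, in light and darkness. A rise with BES would reveal stimulation, although no rise wouldn't exclude it. Expression plus a decrease would support some methanogen contribution, but don't quote it as a percentage.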